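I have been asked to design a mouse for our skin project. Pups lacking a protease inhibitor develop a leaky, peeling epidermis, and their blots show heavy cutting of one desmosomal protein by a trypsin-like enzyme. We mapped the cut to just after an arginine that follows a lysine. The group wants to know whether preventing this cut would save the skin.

Most people would turn both residues into alanine so that the enzyme cannot shift over. But that may buy little protection while crippling the protein, and a failed desmosome could look just like the disease I want to rescue.

I will change only the mapped P1 arginine, the residue before the cut, to glutamine, which loses the charge and keeps similar bulk. The lysine stays unless substantial cutting persists in inhibitor-deficient skin.

Normal expression, localization and dimerization will not prove function. I need otherwise normal homozygotes beside wild-type, substrate-null and protease-null pups, compared for survival, histology and water loss. If mine resemble the substrate null, the allele cannot test rescue. If they resemble the protease null, normal cleavage is probably needed.

I will score rescue before the allele's own defects emerge. If it fails, I will check substrate abundance and delete the protease in that cross. This default rests on one protein, so those comparison animals belong in my budget now.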